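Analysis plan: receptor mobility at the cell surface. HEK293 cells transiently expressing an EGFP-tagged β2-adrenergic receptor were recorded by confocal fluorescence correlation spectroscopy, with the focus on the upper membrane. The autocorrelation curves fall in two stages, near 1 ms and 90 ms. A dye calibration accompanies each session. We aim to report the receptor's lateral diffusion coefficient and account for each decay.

The customary fit would assign the 1 ms decay to blinking. However, the focus also captures receptors moving on intracellular membranes, even without free EGFP. We will therefore fit slow 2D plus fast 3D diffusion, multiplied by microsecond photophysics:

G(τ) = (1/N)[1 − T + T·exp(−τ/τT)][(1 − f)/(1 + τ/τslow) + f/((1 + τ/τfast)√(1 + τ/(s²τfast)))] + G∞

Calibration fixes the focal aspect ratio s and radius w₀, giving D = w₀²/(4τslow). Before batch fitting, we will double the pinhole diameter. If τfast lengthens, we will report diffusion. If it holds steady, we will report photophysics.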